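Peptide particles are meant to carry messenger RNA into cultured cells. At high doses a fresh mixture can damage those cells, while the same recipe refrigerated for a month tends to be gentler and still works. Free peptide probably does the harm, and possibly joins the particles or sticks to the tube during storage.

The precursor of urokinase, a clot-dissolving enzyme, also changes in the refrigerator. It gains activity over weeks, probably because traces of active enzyme cut further precursor molecules. An assay then credits the uncut protein with work done by its product.

The mechanisms differ, but in both cases ingredients kept together become something other than what was put away.

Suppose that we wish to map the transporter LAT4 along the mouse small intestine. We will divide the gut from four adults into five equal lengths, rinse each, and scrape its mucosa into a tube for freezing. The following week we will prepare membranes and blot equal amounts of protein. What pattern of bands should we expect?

Here too, the tube holds ingredients capable of altering one another. Scraping probably tears cells and stirs in mucus and digestive proteases. LAT4 would then be cut, as the urokinase precursor is, whenever the sample is unfrozen. We should be prepared for weak or missing full-length bands, perhaps with smaller fragments, and a region with heavy degradation could be mapped as one with little transporter. Unlike the refrigerated samples, however, these are probably compromised by collection itself, so shorter storage is no assured cure.

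Scraped mucosa can leave too little intact LAT4 to blot. Washed villi take longer to prepare, but provide usable protein and retain detectable phosphorylation changes. At 0–4°C, wipe each opened length free of mucus, cut it into 1–2 cm pieces, and wash three times in 20 mL of calcium- and magnesium-free PBS. Rotate for 30 minutes in 2 mM EDTA, then invert in fresh PBS to free the villi. Pellet them at about 400 × g for five minutes and rinse before sonicating, using protease inhibitors at both collection and lysis.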